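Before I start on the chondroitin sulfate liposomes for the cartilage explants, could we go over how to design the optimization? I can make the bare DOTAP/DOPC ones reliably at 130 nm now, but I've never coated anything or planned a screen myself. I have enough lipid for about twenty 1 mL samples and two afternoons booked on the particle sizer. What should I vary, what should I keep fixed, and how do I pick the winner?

Vary just the chondroitin sulfate (CS) to lipid ratio on the first afternoon, since it matters most, and use the second to test reproducibility and stability. Keep the lipid composition, CS lot, final volume, addition time and mixing fixed. I'd use 0.5 to 1 mM final lipid in 10 mM HEPES, pH 7.4.

Express the ratio as negative charges per DOTAP, allowing roughly 250 g of CS per mole of charge. From one liposome batch, make eight samples: a bare control and ratios of 0.5, 1, 2, 3, 4, 6 and 10. Pipette 0.5 mL of liposomes into 0.5 mL of briskly stirred CS in one quick push, since dropwise addition can cause clumping, probably by letting coated, negative liposomes stick to later, positive ones. Wait 30 minutes, then measure size, PDI and zeta potential. Expect clumping at the low ratios, where the charge passes through neutral, though size and PDI may also rise at the highest. Allow about 15 minutes per sample on the instrument, and refrigerate the leftovers to recheck.

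For the second afternoon, make your best three ratios in triplicate, ideally from separate liposome batches. That leaves three samples' worth for controls or mishaps. Measure each in buffer, and also test aliquots of each ratio after incubation in explant medium at 37 °C for your planned exposure time, because salt and calcium can aggregate particles that looked fine. Run medium alone too, especially if it contains serum.

The winner is the lowest ratio that reproducibly gives about 140 to 190 nm, a PDI below 0.2 and a zeta potential on the negative plateau (typically −30 mV or beyond in buffer), and holds its size in medium. If it sits beside a ratio that clumps, go one step higher for a safety margin. If everything clumps, stir faster, halve both concentrations or try lower molecular weight CS.

Plan on bare liposomes and free CS as explant controls, since unbound polymer can have effects of its own. Particles this size will mostly stay near the surface of intact cartilage, so decide now whether you need deep penetration.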